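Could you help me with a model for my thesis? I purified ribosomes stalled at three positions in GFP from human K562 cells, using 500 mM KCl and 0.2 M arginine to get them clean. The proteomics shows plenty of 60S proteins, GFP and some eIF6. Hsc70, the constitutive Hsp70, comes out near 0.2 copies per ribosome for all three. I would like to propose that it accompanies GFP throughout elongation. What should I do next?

The eIF6 stands out, because it binds free 60S. Your wash has probably removed the 40S, and Hsc70 may be gripping the exposed interface, which would explain its unchanging level.

1. Quantify small-subunit proteins relative to large-subunit proteins.
2. Make sure your lengths include both unfolded and folded GFP.
3. Crosslink the complexes and identify Hsc70's partners by mass spectrometry, including every ribosomal protein in the search. Confirm that GFP yields links too.

If Hsc70 stays constant and contacts only proteins such as eL24, treat it as likely background. Your model would then remain untested.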